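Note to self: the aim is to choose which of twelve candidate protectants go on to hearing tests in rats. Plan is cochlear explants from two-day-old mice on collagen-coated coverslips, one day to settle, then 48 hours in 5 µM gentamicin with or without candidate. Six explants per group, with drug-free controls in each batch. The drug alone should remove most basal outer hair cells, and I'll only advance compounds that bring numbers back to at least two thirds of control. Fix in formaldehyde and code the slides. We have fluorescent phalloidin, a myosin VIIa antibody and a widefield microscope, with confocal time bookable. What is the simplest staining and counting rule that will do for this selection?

You need to tell explants that have lost most basal outer hair cells from those keeping at least two thirds. That is a large difference in cells arranged in three regular rows, so the stain mainly has to make each occupied position unambiguous.

The gentamicin dose looks low beside those used for short exposures, but the drug enters through transduction channels and accumulates, so 48 hours should make up for it. Much less time could leave dying cells looking intact, while much more drug could swamp a useful protectant. Your conditions plausibly sit between those extremes, and the drug-only group will show whether they do.

Position matters more. At two days old, apical cells transduce poorly and should largely escape, while the extreme base is easily damaged in dissection. A counting window that drifts either way could create or hide protection, so fix its location beforehand.

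Could phalloidin mislead you? It also labels supporting cells, but their scars look quite different from a cuticular plate carrying a V-shaped bundle. It could miss living cells that have lost their bundles, which myosin VIIa would reveal. However, you are choosing compounds to preserve hearing, and a rescued cell body without a bundle is a weak reason to commit rats. The antibody would add work without much improving that choice.

Widefield blur should also be manageable, because the bundles lie at the surface and you can focus through any unevenness. Confocal imaging is unlikely to move a compound across so broad a threshold.

I would use phalloidin alone on the widefield microscope. On coded slides, count outer hair cells with both a cuticular plate and a recognisable bundle, across all three rows of a 200 µm stretch centred a fifth of the way from the basal end. Treat each explant as one observation, and advance compounds whose mean reaches two thirds of the same batch's drug-free mean. Accept a batch only if its controls have orderly rows and gentamicin alone removes more than half the cells. I am fairly confident this will do for the selection.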